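Hi-C is meant to map where chromosomes touch, and it depends on an enzyme cutting their DNA. In thick slices of fixed tissue the cutting falters, possibly because the enzyme penetrates poorly. Repeating the preparation at the same thickness would only repeat the shortfall, as with any method whose reagent is kept from its target.

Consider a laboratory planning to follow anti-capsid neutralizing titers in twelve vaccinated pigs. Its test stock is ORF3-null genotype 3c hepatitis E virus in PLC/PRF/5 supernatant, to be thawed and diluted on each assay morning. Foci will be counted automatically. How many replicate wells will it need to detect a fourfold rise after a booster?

That calculation presumes that antibody meets capsid. If something lies between them, extra wells merely measure the wrong value more precisely. Antibody here faces a membrane much as the enzyme faces tissue, and a successful booster could appear to do nothing.

The membrane is a surprise, since ORF3 normally drives its acquisition. PLC/PRF/5 cells nevertheless shed the mutant at close to normal levels, still cloaked. It needs the same preparation as wild type: 1% sodium deoxycholate for 2 hours at 37°C, then 50 kDa ultrafiltration. The laboratory should titrate afterwards, pilot about 100 focus-forming units per well with known positive and negative sera, and choose its replicate number from the variation seen with stripped virus.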